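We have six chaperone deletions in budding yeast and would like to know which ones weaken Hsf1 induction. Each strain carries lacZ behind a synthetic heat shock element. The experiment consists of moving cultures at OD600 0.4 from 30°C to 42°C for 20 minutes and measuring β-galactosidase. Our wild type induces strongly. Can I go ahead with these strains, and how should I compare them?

Yes, go ahead. A second reporter type matters when you test different stresses, because a synthetic element that responds to heat can still miss glucose starvation. Your only treatment is heat in exponential cells, which lacZ already reports well.

For each independent culture, divide heated activity per milligram of protein by that of a matched 30°C aliquot. Compare each deletion's ratios with wild type, and show basal activities alongside them. Experience with these reporters varies among labs, so verify wild-type induction in every run. You do not need additional reporter strains.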